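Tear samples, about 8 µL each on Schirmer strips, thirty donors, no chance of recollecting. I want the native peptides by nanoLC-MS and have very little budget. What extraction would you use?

I would use a cold acidic extraction followed by homemade C18 StageTips. It costs very little, the acid suppresses most protease activity, and there are few surfaces to lose peptides on. I would skip molecular weight filters, which can take a large share of such a small sample.

Keep the strips at −80 °C and record each wetted length. Cut the wetted part into small pieces in a low-binding tube, treating the end that touched the eye the same way for everyone. Add 200 µL of 30% acetonitrile with 1% formic acid, plus a standard peptide or two if you can borrow them. Shake cold for 20 minutes and sonicate for five in iced water. To recover the liquid held in the paper, put the pieces in a pierced 0.5 mL tube inside a larger one and spin. Repeat with 100 µL and pool.

Evaporate to about 50 µL, dilute to 200 µL with 0.1% TFA and spin. Load onto a conditioned tip with three C18 discs, wash twice with 0.1% TFA, and elute with 50 µL of 40% acetonitrile containing 0.1% formic acid, which leaves much of the lipid behind. Dry just to completion and redissolve in 12 µL of 3% acetonitrile with 0.1% formic acid. Inject a quarter and freeze the rest. Do not digest, and search with no enzyme specificity, allowing pyroglutamate and amidation.

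Rehearse on volunteer strips and an unused strip, ideally from the same lot, to check for polymers. The main risk is intact lysozyme and other proteins overloading the tip or column. If they dominate, add acetonitrile to the extract to about 75%, chill, spin and evaporate the supernatant before desalting, accepting some loss of longer peptides. If sensitivity is poor because small hydrophilic peptides escape, try SDB-RPS tips.

Process the donors in randomised batches only once that works, and freeze the extracted strips, flow-throughs and any pellets so that you have a second chance.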